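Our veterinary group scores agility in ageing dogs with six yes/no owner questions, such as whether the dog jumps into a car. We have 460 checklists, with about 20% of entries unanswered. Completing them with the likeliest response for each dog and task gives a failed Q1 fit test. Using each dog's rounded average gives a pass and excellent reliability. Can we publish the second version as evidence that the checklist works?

Neither version tells you whether it works. Likeliest responses replace a gradual probability curve with a sharp cutoff. A refitted Rasch model cannot accommodate that, so Q1 often rejects good checklists, even with haphazard omissions. Rounded averages make each dog agree with itself. They can pass Q1 while roughly doubling the latent variance and flattering reliability.

Return to the owners' original entries and estimate the model by marginal maximum likelihood, letting each dog contribute whichever items were answered. Obtain scalability H from the dogs with answers to each item pair. Q1 should now reject much nearer its stated rate, though still somewhat too often.

Use fully answered checklists as a second test of fit only. If owners of stiff dogs skip more, that subset will overstate agility.

These effects are not established for every checklist, so generate artificial dogs from your fit. Blank 20% of their entries, once randomly and once favouring stiff dogs. Over many repeats, see how rejection, H, reliability, variance and difficulty spread shift from the intact data before judging any question.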